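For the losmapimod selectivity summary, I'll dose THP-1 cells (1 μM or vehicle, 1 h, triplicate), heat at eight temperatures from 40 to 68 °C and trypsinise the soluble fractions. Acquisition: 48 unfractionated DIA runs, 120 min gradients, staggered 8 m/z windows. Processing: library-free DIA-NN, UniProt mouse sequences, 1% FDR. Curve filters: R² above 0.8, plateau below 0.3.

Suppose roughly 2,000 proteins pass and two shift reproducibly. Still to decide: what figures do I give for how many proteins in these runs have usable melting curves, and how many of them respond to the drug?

I first wonder whether library-free searching will cost me curves. A measured library can add some depth, but DIA-NN's predictions suit ordinary tryptic peptides, and long gradients with narrow, properly demultiplexed windows are favourable conditions. I wouldn't expect that choice to change the summary much.

What the method does rely on is that the supplied sequences match the sample. THP-1 cells are human, and my database is mouse. The search will still look successful because many tryptic peptides are identical between the species, but a single substitution usually prevents a correct match. At roughly 85 to 90% sequence identity, a twelve-residue peptide has about a 15 to 30% chance of being unchanged if substitutions are scattered evenly. Abundant, conserved proteins will do considerably better, so getting 2,000 curves is no reassurance.

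The loss is both large and selective. Divergent proteins will vanish or rest on too few peptides, and some shared peptides will be assigned to the wrong paralogue. The 1% FDR doesn't measure missing proteins, and the curve filters only judge what was found. Losmapimod's target p38α is highly conserved, so it could shift convincingly while less conserved off-targets go unseen. The two shifts may well be real without being the complete set.

I therefore wouldn't give 2,000 and two as the figures for these runs. I'd reprocess the same 48 files against the human UniProt proteome plus contaminants, with a newly predicted library, then repeat the normalisation, curve fitting and shift testing. No new acquisition is needed. I expect appreciably more than 2,000 usable curves, while the responder count could stay at two or change, which only the reanalysis can establish. I'd report those new counts as thermal shifts among the proteins measurable after 1 μM losmapimod for one hour.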